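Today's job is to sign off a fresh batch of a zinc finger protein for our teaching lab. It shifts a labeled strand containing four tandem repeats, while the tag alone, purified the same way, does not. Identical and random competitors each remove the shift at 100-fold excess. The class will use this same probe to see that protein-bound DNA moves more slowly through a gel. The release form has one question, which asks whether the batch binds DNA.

Do the competitor lanes call for more work? They would if I were describing sequence preference, because abundant weak competitor can erase a selective protein's shift, and the untested strand might be the better target. Then I would measure affinities for both strands, the duplex and scrambled controls.

But the form and the class require only DNA binding, so there is no claim about preference to get wrong. The ordinary gel shift with its negative tag control answers the question. I will record "binds DNA" and release the batch.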